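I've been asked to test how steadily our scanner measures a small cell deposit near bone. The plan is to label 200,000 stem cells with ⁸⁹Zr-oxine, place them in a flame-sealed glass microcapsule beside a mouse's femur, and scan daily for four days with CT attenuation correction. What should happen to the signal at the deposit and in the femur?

This involves trusting a label for days while its carriers die, which often means that signal turns up where the source never went. With injected cells, freed zirconium circulates and lodges in bone, mimicking homing. That is why those mice get deferoxamine before injection and throughout imaging.

But the metal needs a route into body fluids, and sealed glass gives it none. Even if every cell dies, all the zirconium stays in the capsule.

I expect the deposit's activity to halve about every 78 hours and stay flat after decay correction, with no femoral uptake beyond image spillover. I'll run the scans as planned, without a chelator.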